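When does finding something in a sample tell you where it was? Cell biologists spin permeabilized cells and call the supernatant cytosol. But tiny vesicles stay up too, so proteins sealed inside them get counted as having crossed a membrane.

Now take a chemist measuring the stiffness of an oil-water interface. Nanoparticles sink through the oil, probably because dissolved water makes them clump, and the instrument reads the pile as an adsorbed film. Neither measurement distinguishes being in a place from being next to it.

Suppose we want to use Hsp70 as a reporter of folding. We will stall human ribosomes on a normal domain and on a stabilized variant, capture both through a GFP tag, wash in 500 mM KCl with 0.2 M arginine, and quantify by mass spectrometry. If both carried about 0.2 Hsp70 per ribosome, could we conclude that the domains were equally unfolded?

Look at what goes into the instrument: the chain and everything beside it. The chain is our cytosol or interface, and Hsp70 on the ribosome would be our vesicle cargo or sediment. We would overstate chain binding, and might call two domains equally unfolded when neither held any chaperone.

You might expect a harsh wash only to remove Hsp70. But this one can also remove the 40S subunit, probably turning the exposed protein eL24 into a chaperone substrate. That explanation rests on thin evidence, so check it.

Look for depleted small-subunit proteins and for eIF6, which binds free 60S. Purify shorter and longer chains identically. Then crosslink, searching against every ribosomal protein and making sure that the chain gives links somewhere. If Hsp70 ignores length and touches only the ribosome, report probable background and conclude nothing about folding.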